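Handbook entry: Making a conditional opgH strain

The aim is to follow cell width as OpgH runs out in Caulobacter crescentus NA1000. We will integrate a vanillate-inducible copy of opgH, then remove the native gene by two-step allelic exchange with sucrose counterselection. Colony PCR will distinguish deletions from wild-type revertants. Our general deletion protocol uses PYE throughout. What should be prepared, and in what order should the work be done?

Carry out this construction in M2G minimal medium with vanillate. OpgH depletion strains can fail to be recovered in PYE while being obtainable in M2G. The finished strain grows like wild type in PYE with inducer, so its behavior gives no warning. The difference in recovery has not been quantified or explained.

1. Prepare M2G agar ahead of time. Autoclave 7.5 g agar in 465 mL water and let it cool. Add 25 mL 20× M2 salts, 500 µL 500 mM MgSO4, 500 µL 10 mM FeSO4/10 mM EDTA and glucose to 0.3%. Add antibiotic or sucrose as each stage requires. This makes about 500 mL.

2. Include vanillate in plates and broth, starting at 0.5 mM, which supports the finished strain. M2G cannot rescue cells that lack OpgH.

3. Integrate and verify the inducible copy first. A broken copy makes the deletion lethal on both media.

4. Integrate the deletion plasmid, then do the outgrowth and sucrose counterselection in M2G with vanillate at 30°C. The complementing copy must already be on when the native gene is lost.

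5. Wait longer for colonies than you would on PYE, because growth is slower. Screen by PCR, since revertants also survive sucrose, and confirm that deletion clones need vanillate.

6. If no deletions appear, run this exchange and a neutral deletion on both media with the same inducer and selection. Genotype about 24 colonies from each medium. Getting only the neutral deletion directs you to complementation or construct toxicity. Getting neither directs you to the exchange procedure. Do not count on PYE with added salt, because low osmolarity is only a possible cause.

7. Freeze confirmed clones. Grow them in liquid PYE with vanillate before the width experiments, and write on the stock record that further alleles are to be added in M2G with vanillate.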